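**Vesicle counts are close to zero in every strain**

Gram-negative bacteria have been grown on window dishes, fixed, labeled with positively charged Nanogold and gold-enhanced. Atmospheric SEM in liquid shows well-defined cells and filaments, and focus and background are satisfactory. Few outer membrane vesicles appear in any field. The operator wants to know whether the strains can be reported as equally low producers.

**Likely cause:** Sharp cells do not prove that vesicles are detectable. Surface labeling seems to deposit too little metal on them, which can conceal real strain differences.

**Remedy:** Build contrast in the membrane after gold enhancement. Use a fume hood, and rinse with distilled water after every stain. First wash with pH 7.4 buffer containing 0.15 M cacodylate and 2 mM calcium chloride. Treat for 20 minutes with 2% osmium tetroxide plus 1.5% potassium ferricyanide in the same buffer. Continue with filtered 1% thiocarbohydrazide for 20 minutes, then 2% aqueous osmium tetroxide for 30. Refrigerate overnight at 4 °C under 2% aqueous uranyl acetate, and apply 0.4% lead citrate for 2 minutes the next day. Recount at 30 kV under roughly 10 mg/mL glucose.

**Verification:** Accept a low count only if a known overproducer or purified vesicles show up. Run that control with both preparations, because the improvement is documented only qualitatively, in one species. Stain uninoculated medium to identify deposits. Counts cover only material within about 2–3 µm of the film, so assay the supernatant for total release.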